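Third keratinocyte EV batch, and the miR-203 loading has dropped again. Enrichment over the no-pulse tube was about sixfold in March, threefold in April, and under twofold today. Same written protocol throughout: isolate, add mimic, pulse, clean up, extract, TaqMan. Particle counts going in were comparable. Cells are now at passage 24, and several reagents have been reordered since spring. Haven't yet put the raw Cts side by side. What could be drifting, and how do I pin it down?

My best bet is that the no-pulse background is rising. Keratinocytes make miR-203, especially as they differentiate, and TaqMan can't distinguish it from the mimic, so passage 24 EVs may simply carry more. The whole drop is only about two cycles, so I'll line up the raw Cts first, using the same threshold.

If the no-pulse Ct has fallen, I have either more endogenous miR-203 or poorer clean-up. Assaying EVs without mimic from each batch will separate them. A rise there means thawing early cells and checking harvest confluence and medium calcium. Otherwise, I'll replace the clean-up reagents, particularly any nuclease.

If the pulsed Ct has risen, I'll suspect degraded mimic, then changed buffer or cuvettes. I'll try a fresh aliquot and compare lot numbers and any recorded time constants. If both Cts have moved, I'll rerun the stored RNA on one plate to check for assay drift.

The deciding experiment is early versus late passage EVs, each with no mimic, unpulsed mimic and pulsed mimic, plus a spike-in at extraction. I'll also pulse mimic without EVs, because aggregates can pass for loading and March's sixfold may have been inflated.

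From now on I'll fix a passage window, freeze single-use mimic aliquots, and report copies per particle. If endogenous signal still dominates, I'll optimise with cel-miR-39 instead.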